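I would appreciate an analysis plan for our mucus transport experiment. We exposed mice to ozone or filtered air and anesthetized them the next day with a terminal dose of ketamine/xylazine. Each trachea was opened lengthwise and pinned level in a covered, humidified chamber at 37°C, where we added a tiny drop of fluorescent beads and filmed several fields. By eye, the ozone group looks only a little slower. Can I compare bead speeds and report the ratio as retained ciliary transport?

Yes, the standard comparison suits your experiment. A mild deficit deserves suspicion when tracer is followed in a breathing animal, because exhalation can carry mucus over cilia that have stopped. Laboratories differ on how large that effect is, so check it against freshly euthanized animals if you ever move to live imaging. Your tracheas were pinned open in a covered chamber, where there is no expiratory flow. You can analyze the movies you have.

1. Code the files so that the analyst does not know the exposure, and confirm the pixel size and frame interval.
2. Choose the same tracheal region and the same time window after bead addition for every animal. Leave out the first moments, when the drop is still spreading.
3. Check a fixed tissue landmark for stage drift, and register the frames if it moves.
4. Track beads using one set of rules. Exclude cut edges and tissue beside the pins, but keep stationary beads elsewhere, since dropping them would overstate transport.
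5. Calculate each bead's velocity as its net displacement toward the larynx divided by elapsed time.
6. Average within fields and then within each mouse. The mouse is your replicate, however many beads you tracked.
7. Report 100 × mean ozone velocity/mean filtered-air velocity. Obtain a confidence interval by resampling mice within each group, and show the individual animals on the plot.

Before writing up, make the routine checks that control beads travel steadily toward the larynx and that drop volume, temperature and time from dissection were comparable between groups.

If the reduction proves small and the interval is narrow, you can conclude that most cilia-driven transport remained. Confine that statement to the trachea at this time after exposure, since the movies do not measure distal airways or total clearance in a living mouse.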